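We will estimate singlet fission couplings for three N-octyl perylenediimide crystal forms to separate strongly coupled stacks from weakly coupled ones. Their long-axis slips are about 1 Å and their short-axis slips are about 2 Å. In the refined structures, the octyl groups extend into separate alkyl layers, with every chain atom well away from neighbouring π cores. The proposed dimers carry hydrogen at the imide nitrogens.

Hydrogen caps can distort couplings when the removed chains lie over a partner's π core, typically with a long-axis slip near 3 Å and little short-axis slip. Our structures place the chains clear of the cores, so there is no such contact to preserve. We will use hydrogen caps as proposed, retain the crystal slips and spacing, include both charge-transfer configurations and evaluate both exciton combinations. The resulting approximate couplings are suitable for separating strong from weak stacks, and we will leave differences of a few meV unranked.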